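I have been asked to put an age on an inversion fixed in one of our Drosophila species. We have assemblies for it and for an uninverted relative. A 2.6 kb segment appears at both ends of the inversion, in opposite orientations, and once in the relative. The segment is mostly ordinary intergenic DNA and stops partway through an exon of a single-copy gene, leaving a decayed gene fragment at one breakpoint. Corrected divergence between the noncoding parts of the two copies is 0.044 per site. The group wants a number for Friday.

Before I convert divergence into time, I need to know whether the copies were born with the inversion. That fails when a gene duplicates in tandem and an inversion later breaks between the copies, carrying one away and flipping it. Their divergence then includes all the time they spent side by side. The single copy in the relative would not exclude this, since duplication could have followed the split. With two complete genes, especially from a tandem family, I would date the inversion from its species distribution and treat divergence as an approximate maximum.

But this repeat is shared intergenic DNA with a gene cut off in mid-exon. Such an arbitrary segment is what repair of staggered breaks leaves, and that process creates the duplication and inversion together. There is no pair of older tandem genes here, so the usual calculation applies.

With the noncoding divergence and a per-lineage neutral rate of 0.011 per site per million years, T = K/(2r) = 0.044/0.022 = 2. I will report about 2 million years, with uncertainty from both divergence and rate.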